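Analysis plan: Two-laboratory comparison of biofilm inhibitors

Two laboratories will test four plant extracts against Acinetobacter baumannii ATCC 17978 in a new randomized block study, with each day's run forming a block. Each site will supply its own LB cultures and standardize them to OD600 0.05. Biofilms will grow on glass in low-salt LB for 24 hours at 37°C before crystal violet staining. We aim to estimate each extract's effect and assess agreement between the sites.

**Starter condition.** Both sites will grow every starter without shaking. Static starters of this organism yield much heavier biofilm on glass than shaken starters brought to the same density. A shared OD target alone would therefore let a difference in culture habits pass for disagreement between laboratories, and could leave one site with little signal to inhibit.

**Preparation.** Starters will stand in LB for 24 hours at 37°C. The reason for the starter effect is unknown, so the sites will also match medium, vessel, fill volume and mixing before sampling. Each starter will be diluted straight into low-salt LB, using a volume equal to 0.05 times the final volume divided by its OD600.

**Blocks.** One diluted starter will supply all four extracts and the solvent control within a block. Treatments will be randomly assigned to wells of 12-well plates, each holding 3 mL and an upright 18 × 18 mm coverslip. Every treatment will have a cell-free blank. Each site will complete three blocks on separate days.

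**Measurement.** After incubation, coverslips will be dried, stained for 20 minutes in 0.04% crystal violet, and washed several times in distilled water. Dye will be extracted in an agreed volume of 33% acetic acid and read at 600 nm.

**Estimation.** We will subtract blanks, average replicate wells, and divide each extract's mean by the control mean from its own block. Inhibition will be one minus that ratio. Blocks will be the independent replicates, and absolute control readings will be reported alongside the ratios.

**Deviations.** Starter handling will be logged before any plate is read. A block begun from a shaken starter will be reported separately and repeated in full, including controls. Site comparisons and pooled estimates will use only the blocks begun from static starters.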